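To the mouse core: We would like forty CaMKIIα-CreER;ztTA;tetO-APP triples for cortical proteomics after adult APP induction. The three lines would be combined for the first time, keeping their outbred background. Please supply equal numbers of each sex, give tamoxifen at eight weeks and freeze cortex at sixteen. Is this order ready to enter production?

Thank you for the request. Survival is the common concern with ztTA, but you are keeping the outbred background that it reportedly needs.

We do hesitate to go straight from separate components to full production. When each component has to activate the next, their individual reputations cannot guarantee any output from the whole. Should your converter fail to connect Cre to the responder, you would pay for forty proteomes with no added APP, and might attribute tamoxifen effects to the transgene.

On the limited evidence available, that is likely. For reasons unknown, ztTA can produce no detectable cortical transgene in this cross, even though it beats ROSA-LNL-tTA with a reporter. ROSA-LNL-tTA yields two- to threefold total APP.

We propose substituting ROSA-LNL-tTA and first supplying about four mice each as nontransgenic, responder-only, converter-plus-responder, uninduced triple and induced triple groups. Two weeks after dosing, please run 6E10 against a known positive lysate, and Y188 for total APP. We will release the full order when expression is confirmed.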